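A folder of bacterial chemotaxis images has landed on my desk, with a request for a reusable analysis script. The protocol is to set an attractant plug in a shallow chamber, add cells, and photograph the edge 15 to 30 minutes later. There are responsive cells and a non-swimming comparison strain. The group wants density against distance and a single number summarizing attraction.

A quick ratio of the two strains could report enormous attraction where there is none. Non-swimmer density can sit near zero beside the agarose before climbing to its bulk value. Presumably loading leaves a sleeve of unexchanged liquid there. If it were 50 µm thick, swimmers would cross in seconds and non-swimmers in roughly two hours.

My script must therefore require a swimming reference. I will ask for responsive cells with buffer plugs and motile receptor mutants with attractant plugs, at matched times, covering opposite sides of about four plugs each.

I will measure distance from the gel outline, never from the first cells, and use bins no wider than 10 µm. After dividing every profile by its own plateau, I will report mean test density over mean swimming-control density within a fixed window near the edge. Non-swimmers get a separate plot, with their half-plateau distance labelled as the gap.

I should not hard-code that width. The observation rests on one chamber design, and sweeping flow or adding cells before the source may eliminate it. Imaging non-swimmers immediately after loading around a buffer plug will show whether our chambers have it.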